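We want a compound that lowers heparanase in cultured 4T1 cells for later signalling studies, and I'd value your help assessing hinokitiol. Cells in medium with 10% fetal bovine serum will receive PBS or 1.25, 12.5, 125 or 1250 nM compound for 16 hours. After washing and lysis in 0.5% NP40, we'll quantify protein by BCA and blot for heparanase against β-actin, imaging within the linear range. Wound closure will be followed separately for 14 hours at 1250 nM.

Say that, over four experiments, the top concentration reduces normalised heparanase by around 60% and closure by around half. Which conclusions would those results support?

My first thought is that hinokitiol binds and transports metals, particularly iron and zinc, so I wonder whether both results could simply reflect sick cells. However, 1250 nM is only 1.25 μM, and marked toxicity generally takes higher concentrations or longer exposures than 16 hours in serum. Equal protein loading and normalisation to actin also mean that losing cells would not by itself produce a 60% fall. I would count viable cells alongside, but I think gross toxicity is an unlikely explanation.

Next I ask whether metal binding could disturb the copper-based BCA assay. The cells are washed, and even the original dose is far below the reagent's millimolar copper. Any small loading error would be corrected by actin imaged within the linear range, so I can dismiss that.

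Then there is cell division, since 4T1 cells grow quickly in 10% serum and slower growth could delay closure. To account for the whole effect, division would have to drive about half of normal closure and be stopped almost immediately by the compound. Over 14 hours, closure from a confluent sheet comes mostly from cells spreading and crawling, and complete arrest at this dose seems unlikely. I would allow for a contribution from growth without expecting it to dominate.

I would therefore conclude that 1250 nM hinokitiol lowers cell-associated heparanase protein by about 60% at 16 hours and roughly halves wound closure, most likely mainly through reduced migration. That makes it a reasonable compound for your signalling studies at this dose and time. The results do not show whether heparanase synthesis, degradation or secretion has changed, or that its loss causes the slower closure. To attribute closure or a later signalling change to heparanase, I would test whether restoring the protein reverses the effect.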